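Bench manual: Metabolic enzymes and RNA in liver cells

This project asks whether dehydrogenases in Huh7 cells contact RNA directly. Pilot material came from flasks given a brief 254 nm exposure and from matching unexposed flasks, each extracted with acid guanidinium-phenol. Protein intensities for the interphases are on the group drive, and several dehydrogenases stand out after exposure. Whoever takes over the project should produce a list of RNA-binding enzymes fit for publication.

Steps 2 and 7 determine whether a binding claim will hold.

1. File the pilot hits as UV-enriched candidates. Uncrosslinked protein reaches the interphase in greater amounts when crosslinked complexes are there, so a control extracted alone reads too low. Neither replication nor further extraction removes this bias.

2. **Grow SILAC-labeled populations, expose one, and pool them equally before extraction.** Free protein from both is then carried along to the same extent.

3. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Invert gently and rest for one minute, at least five times over. Vortex, pellet, and rinse in 95% methanol, then deplete DNA and repeat. This recovers less free protein than methanol precipitation. Reserve some material before trypsin, because step 7 needs intact protein.

4. Convert the pooled exposed (CL) and unexposed (nCL) intensities to a bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL), and a bound fraction, (CL − nCL)/(CL + nCL). Fold change flatters a hit, since threefold means only half is bound. These values describe recovered protein and do not give occupancy in cells.

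5. Sum CL − nCL across proteins and divide by total intensity to check purity. Roughly 90% is attainable. If yours is far lower, tune step 3 to keep RNA while shedding RNase-insensitive protein.

6. Plot S/N against abundance with established binders marked, because even traces become significant in clean preparations. Be wary of low abundance or S/N under 1. Comparisons between treatments need S/N over 3.

7. **Run equal RNase-treated and untreated portions on SDS-PAGE and immunoblot.** Removing RNA returns a bound enzyme to its usual mass, so require that band to intensify. Score it as (treated − untreated)/untreated. Include unexposed material, nucleolin as the positive control, and β-tubulin as the negative control, and stain RNA to verify digestion.

8. Record missing or equal bands as unproven and use another in-cell assay. Free protein can hide a shift, and some binders crosslink poorly.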